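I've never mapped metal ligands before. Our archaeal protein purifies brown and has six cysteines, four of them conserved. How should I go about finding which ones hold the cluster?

I'd mutate each of the six cysteines to alanine individually and compare cluster content with wild type. The conserved four are your likely ligands, and the other two make useful controls. Alanine is the cleaner choice because serine can sometimes still coordinate iron. Check an AlphaFold model first to see which cysteines point into a common pocket.

Establish what wild type contains by recording a UV-visible spectrum and measuring iron and acid-labile sulfide per protein. A broad band near 400 nm suggests [4Fe-4S], while features near 330, 420 and 460 nm suggest [2Fe-2S]. EPR before and after dithionite reduction helps confirm the type.

Then purify the variants alongside wild type, anaerobically if possible, at least twice. Ligand mutants usually lose much of their color and iron, but some [4Fe-4S] sites tolerate losing one cysteine, so a brown or active mutant doesn't rule that residue out. Compare them before and after any reconstitution, which can refill a weakened site and hide the defect, and check folding by circular dichroism or gel filtration. If your purification includes a heat step, skip it for the whole set, since cluster-free variants may precipitate.

If single substitutions have only modest effects, combine the suspects into double and triple mutants and look for progressive cluster loss. Should only three cysteines matter, a nearby spare may be substituting, which a double mutant will test, or the fourth ligand may be a conserved histidine, aspartate or water. If the mutants are insoluble or ambiguous, a crystal structure with iron anomalous data gives the most direct assignment.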